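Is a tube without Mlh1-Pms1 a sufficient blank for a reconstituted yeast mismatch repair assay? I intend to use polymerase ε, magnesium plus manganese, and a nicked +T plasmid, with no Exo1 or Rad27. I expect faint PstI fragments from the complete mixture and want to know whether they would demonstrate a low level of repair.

No, you need a blank that omits only the polymerase. PstI nicks unrepaired +T sites, and a second nick close by on the other strand produces fragments that look like repair. Mlh1-Pms1 probably supplies that second nick, so your proposed blank could be empty even when the faint bands are false.

Switch to the less susceptible CC mispair if possible. With either substrate, digest the complete and polymerase-free reactions identically and report both percentages cleaved. Treat the bands as evidence of repair only when they exceed the polymerase-free signal.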